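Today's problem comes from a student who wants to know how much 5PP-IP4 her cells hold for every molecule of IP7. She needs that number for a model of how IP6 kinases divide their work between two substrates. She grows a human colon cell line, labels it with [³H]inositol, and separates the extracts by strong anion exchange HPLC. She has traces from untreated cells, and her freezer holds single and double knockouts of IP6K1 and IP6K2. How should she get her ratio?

First, she must measure how much of the peak at the 5PP-IP4 position disappears when all IP6K activity is gone. Something else appears to elute there, so simply dividing that peak by IP7 inflates her answer. You might suppose that pyrophosphates turn over so fast that the peak is nearly all contaminant. Yet even in untreated cells, most of it can depend on IP6Ks. Expect a steep drop that stops above baseline.

She needs the double knockout, because either single knockout still makes IP7. Once she confirms that IP6K3, IP7 and IP8 are undetectable, a leftover peak is no reason in itself to doubt the editing.

She labels wild type and knockout side by side for about five days, in inositol-free medium with dialyzed serum, and extracts with cold 1 M perchloric acid. She also makes two standards with recombinant IP6K1. Labeled I(1,3,4,5,6)P5 with an ATP-regenerating system gives 5PP-IP4, and labeled IP6 with ADP gives I(2,3,4,5,6)P5.

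Why the second standard? That isomer, inseparable from its enantiomer I(1,2,4,5,6)P5, forms an earlier peak that rises in the knockout. Pool the two peaks and the rise hides the fall. She must collect fractions fine enough to integrate each alone.

Now for the arithmetic. She divides each peak by its sample's lipid counts, then divides knockout by wild type within each of at least three experiments. Call that ratio R at the 5PP-IP4 position. Her model needs (1 − R) times the wild-type peak, divided by wild-type IP7. She reports the remnant as unidentified. If it grows in the knockout, her estimate will be low.

To check the assignment, she can give cells 10 mM sodium fluoride for an hour and run a polyacrylamide gel. Wild type should accumulate 5-IP7, IP8 and probable 5PP-IP4, and the knockout only the slower 1-IP7, which PPIP5Ks make.

Remember that the evidence covers one cell line and one separation method, so she must measure her own R.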